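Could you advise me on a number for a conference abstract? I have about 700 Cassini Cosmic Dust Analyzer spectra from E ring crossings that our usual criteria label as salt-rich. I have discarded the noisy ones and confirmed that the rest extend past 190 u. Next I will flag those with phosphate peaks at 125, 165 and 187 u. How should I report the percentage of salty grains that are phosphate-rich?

Your catalog probably mixes two trigger modes. Recordings started by arriving Na⁺ lack that line. Chloride and carbonate grains still qualify as salt-rich through their clusters, but phosphate grains apparently drop out, however clean the signal.

Tabulate subtype against trigger mode. If phosphate concentrates in impact-triggered spectra, divide impact-triggered phosphate spectra by impact-triggered salt-rich spectra. Expect to keep roughly a third of the catalog, so dividing by everything probably runs nearly threefold low. Evidence for this explanation is thin, so crop complete spectra just after Na⁺ and see which still qualify.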